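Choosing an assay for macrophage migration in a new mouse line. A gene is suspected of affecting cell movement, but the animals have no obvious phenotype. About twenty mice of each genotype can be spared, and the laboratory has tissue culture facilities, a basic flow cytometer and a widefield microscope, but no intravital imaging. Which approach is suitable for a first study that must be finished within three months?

I would use thioglycollate peritonitis with a four-hour LPS exit test, plus transwell migration whatever the counts show. Day 4 counts alone can hide a defect, possibly because slower entry and exit cancel out.

Pilot in spare wild types, confirming that LPS clearly lowers counts, then use fourteen sex-matched littermates per genotype. Inject 1 ml of 4% Brewer thioglycollate intraperitoneally. On day 4, randomize to intraperitoneal LPS (1.25 µg in 250 µl) or PBS, and lavage four hours later with 5 ml of cold PBS containing 2 mM EDTA. Stain for CD11b, F4/80, Ly6G and Siglec-F to exclude granulocytes, and report absolute live numbers. Test the genotype by treatment interaction on log counts. A smaller fall in mutants suggests impaired exit, though seven per arm detects only about twofold differences in retention. Arrange ethical approval and broth now, since it works best aged for a month.

Use five untreated mice per genotype for resident macrophage counts, blood monocyte counts and marrow, so that poor supply is not mistaken for poor migration. After seven days in M-CSF, seed 100,000 macrophages per 8 µm, 24-well insert, with 10 nM C5a or plain medium below. Count nuclei on the underside after four hours, blinded, treating each mouse as one replicate. Compare basal and stimulated migration separately.

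Call migration normal only if both assays exclude a meaningful difference. If they disagree, check viability and LPS-induced cytokines, since death, adhesion or altered LPS sensing also affect counts.

Zymosan peritonitis at 18 to 24 hours is better if you suspect early monocyte entry, and time-lapse tracking is better for subtle speed defects if your microscope has a heated stage. Allow a month for setup and cultures, a month for the comparisons and a month for in vitro repeats.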